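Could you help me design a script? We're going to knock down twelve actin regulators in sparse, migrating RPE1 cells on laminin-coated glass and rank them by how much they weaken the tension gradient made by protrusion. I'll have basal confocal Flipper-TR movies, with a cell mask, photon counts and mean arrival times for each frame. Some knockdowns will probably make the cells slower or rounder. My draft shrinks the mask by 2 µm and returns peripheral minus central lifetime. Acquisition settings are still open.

Change the score before you rank anything. Your peripheral band covers a 1–2 µm rim that has a high lifetime even when actin is arrested. A knockdown could abolish the protrusion gradient and still score well above zero. In polarized RPE1 cells, that gradient stretches more than 10 µm from the front, while the rear reaches baseline within a few micrometres. Build the script around that contrast.

1. Stain with 1 µM Flipper-TR in serum-free medium for at least 10 minutes. Record at 37 °C with 485 nm excitation at 20 MHz and 600/50 nm detection, gathering 10–50 photons per pixel. Leave 10 minutes between frames, since the light can stall protrusions.
2. Calculate local edge velocity from consecutive masks. Call outward movement above 0.2 µm/min protruding, and inward movement above that rate retracting.
3. Give each pixel the distance and class of its nearest edge. Within each distance bin, calculate Σ(nτ)/Σn, where n is photon count and τ is mean arrival time.
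4. Plot both profiles for every knockdown. This is the most important output, as it determines how to score the cells. Keep edge pixels if no rim appears.
5. When both profiles have a rim and only the protruding one keeps dropping, fit τ = a + bd against distance d beyond the rim, and use −b as the score. Try starting at 2–3 µm and ending at 10–12 µm. Those limits are only a first guess, so tune them on the plots.
6. When both keep dropping, as they may in slow or round cells, do not subtract one from the other, which could conceal a gradient. Try a reference dish given 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide for 30 minutes.
7. When edges cannot be classified, output the outer 3 µm and the interior as separate columns.

Rank the knockdowns by loss of slope relative to control siRNA over a shared window, and list those handled under steps 6 and 7 alongside with their profiles.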